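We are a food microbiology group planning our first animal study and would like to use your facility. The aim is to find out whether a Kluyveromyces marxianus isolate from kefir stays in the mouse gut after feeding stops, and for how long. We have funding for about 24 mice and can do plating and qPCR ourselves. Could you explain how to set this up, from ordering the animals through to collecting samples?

I'd feed the isolate for one week, then follow its disappearance from stool for four weeks. Start by meeting the facility veterinarian to arrange ethics approval, biosafety review and training, allowing two to three months.

Once approved, order 24 C57BL/6J mice aged six to eight weeks, half of each sex, and acclimatize them for at least a week. Use four for a pilot, sixteen for treatment and four as vehicle controls. House them in same-sex pairs and treat the cage as your experimental unit, since mice eat each other's droppings. Skip antibiotics, because you want natural persistence.

A typical daily dose is 10⁷ to 10⁸ washed cells in 100 µL saline by gavage, confirmed by plating. Collect fresh pellets at baseline, during feeding, and on days 1, 2, 3, 5, 7, 14, 21 and 28 afterward. Clearance within days is quite likely, so add 6 and 12 hour samples in the pilot. Change cages after the last dose and daily for three days so that reingestion doesn't mimic persistence.

Weigh and homogenize the pellets, plate on YPD with chloramphenicol, and count after 48 hours at 30°C. Confirm colonies by PCR and freeze spare pellets for qPCR, remembering that it also detects dead cells. Establish your detection limit with spiked stool beforehand, and define clearance as three consecutive negative cultures.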